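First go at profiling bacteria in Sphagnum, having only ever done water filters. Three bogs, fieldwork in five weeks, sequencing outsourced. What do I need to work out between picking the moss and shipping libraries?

The main differences from filters are that moss brings its own chloroplast and mitochondrial 16S, plus PCR inhibitors. Get some Sphagnum this week and take it through the whole protocol, including a small sequencing run, since a gel won't reveal chloroplast carryover. I'd settle these points in order.

- Decide which community you want. I'd extract whole, unwashed shoots, because many bacteria live inside the porous hyaline cells. Washing cells onto filters gives less host DNA but misses many residents.
- Sample six to eight separate patches per bog, matching species and hummock or hollow position. Pool the top 2 to 3 cm of five shoots per patch, keep a voucher, and record pH and water table depth. Filter some pore water for comparison.
- Use clean gloves and forceps, drain each sample the same way, and freeze on dry ice before storing at minus 80 °C. DNA/RNA Shield suits remote sites, provided you use it for all three bogs.
- Grind in liquid nitrogen and put about 100 mg through a bead-beating soil kit such as PowerSoil Pro. Wet moss is mostly water, so freeze-dry first if yields are poor. If a 1:10 dilution amplifies better than neat extract, you have inhibition.
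- Choose primers and pilot them at 25 to 30 cycles. The 799F/1193R pair avoids most chloroplast reads cheaply, but also loses cyanobacteria. If nitrogen fixation interests you, use 515F/806R, adding plastid and mitochondrial PNA clamps at 0.5 to 1 µM after checking their match to Sphagnum. Otherwise start with 799F/1193R and cut the bacterial band from a gel to leave any longer mitochondrial product behind.
- Check the pilot's host fraction, as host removal varies widely between plants. If it stays high, add a Sphagnum-matched clamp or cheaper 3′ C3-spacer blocking oligo against the remaining organelle to the first PCR, comparing profiles with and without it.
- Carry a field blank, extraction blanks, PCR negatives and a mock community through sequencing, and mix the bogs across extraction batches.
- Ask the provider about adapters, indexes, concentration and volume. Typically you'll bead-clean, quantify by fluorescence, pool equally and ship cold. Request 2 × 250 reads and about 50,000 pairs per sample, adjusting for the pilot's host fraction.

Order the primers, plus clamps if using 515F/806R, and sort out collecting permission now, as clamps or permits could take most of your five weeks.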